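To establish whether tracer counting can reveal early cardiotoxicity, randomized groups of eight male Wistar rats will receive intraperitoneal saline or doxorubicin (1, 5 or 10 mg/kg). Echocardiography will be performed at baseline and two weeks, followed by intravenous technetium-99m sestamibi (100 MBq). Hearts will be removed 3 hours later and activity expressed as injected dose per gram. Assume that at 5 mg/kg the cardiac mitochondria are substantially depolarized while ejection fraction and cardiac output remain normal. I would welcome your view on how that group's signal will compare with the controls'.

I'll begin with what holds sestamibi in the heart. It is a lipophilic cation concentrated by the plasma and mitochondrial membrane potentials, with each 60 mV giving roughly tenfold accumulation at equilibrium. Losing 20 to 30 mV would cut mitochondrial accumulation about two- to threefold. A living heart won't fully equilibrate, but blood activity clears within minutes, leaving three hours for poorly retained tracer to wash out.

Could delivery compete with that? Initial uptake does follow coronary flow, and normal cardiac output doesn't guarantee normal perfusion. Still, cancelling a halving of retention would require at least a doubling of the heart's share of flow, and mimicking it would require about a halving. With resting function preserved, I would guess at changes of 10 to 20%, more probably downward. That could alter the size of the deficit but is unlikely to reverse it or explain most of it.

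Does anything saturate? A 100 MBq dose contains roughly 5 pmol of technetium-99m, and even with accompanying technetium-99 this is far too little to disturb the potential or fill the mitochondria. Three hours is half of a half-life, leaving about 70%. A control heart holding roughly 2% of the dose would therefore contain about 1.4 MBq. That suits a dose calibrator but could cause substantial dead time in a well counter, compressing the difference. If using one, I would let the hearts decay for a day or two and count them alongside a dose standard.

I expect the 5 mg/kg group to show clearly lower injected dose per gram than controls, perhaps by a quarter to a half as a rough estimate, despite normal echocardiography. It should probably lie between the 1 and 10 mg/kg groups. That would support tracer counting as a marker of injury before function declines, with reduced mitochondrial retention the likeliest main cause.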